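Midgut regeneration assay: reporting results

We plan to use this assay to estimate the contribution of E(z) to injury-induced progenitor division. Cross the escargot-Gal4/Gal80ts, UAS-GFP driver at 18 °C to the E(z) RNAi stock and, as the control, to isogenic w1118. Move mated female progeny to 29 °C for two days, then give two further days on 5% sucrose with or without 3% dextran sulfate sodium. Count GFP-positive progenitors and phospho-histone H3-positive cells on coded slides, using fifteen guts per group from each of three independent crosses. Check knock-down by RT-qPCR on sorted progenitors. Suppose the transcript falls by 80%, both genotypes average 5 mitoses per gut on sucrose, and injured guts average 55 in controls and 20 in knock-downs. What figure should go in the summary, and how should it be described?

Injury-induced division is the increase above the uninjured baseline. Controls gain 55 − 5 = 50 mitoses per gut, and knock-downs gain 20 − 5 = 15. The knock-downs therefore retain 30% of the response, a reduction of 70%. Comparing the injured totals gives 64%, but includes baseline division.

One concern is that the hairpin silences another gene, or that its insertion affects progenitors. The RT-qPCR confirms that E(z) is reduced but cannot exclude either possibility. To overturn the interpretation, such an effect would have to account for much of a large deficit. The insertion is heterozygous, the intended transcript is strongly depleted, and a proliferation defect is plausible for loss of this Polycomb enzyme, so E(z) remains the likeliest cause. A second, non-overlapping hairpin or an RNAi-resistant rescue would secure the attribution, although the measured effect of this line stands regardless.

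Mitoses per gut also reflect both the number of progenitors and how often they divide. Cell loss alone would require the dividing population to fall to roughly a third of the control size. Equal baseline mitoses argue against such a loss before injury, and the planned GFP counts will help show whether a smaller pool contributes afterwards.

The summary should state that E(z) RNAi with this line, which lowered progenitor transcript by 80%, reduced the DSS-induced increase in mitoses per gut by 70%, from 50 to 15, with no observed change on sucrose. This supports a requirement for E(z) in the full mitotic response. The figure describes a partial knock-down under these conditions, so it should not be presented as the exact share of division attributable to E(z), or scaled up to 87.5% for complete loss, because transcript, enzyme activity and division need not change in proportion.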